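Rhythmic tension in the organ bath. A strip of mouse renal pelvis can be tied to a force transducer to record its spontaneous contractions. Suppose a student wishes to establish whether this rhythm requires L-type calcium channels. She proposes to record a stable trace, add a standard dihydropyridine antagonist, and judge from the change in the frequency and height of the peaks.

Her verdict could depend on the antagonist chosen. At 10 µM, isradipine diminishes or eliminates contractions in this tissue, while nicardipine has little effect. She should therefore test both, plus the T-type blocker TTA-A2 and vehicle, on separate strips. Each strip provides its own baseline, followed by tenfold additions from 1 nM to 10 µM, with ten minutes' equilibration and five minutes' recording apiece. Inhibition by both dihydropyridines below 1 µM supports L-type dependence. If their effects conflict, she should state what each drug did and attribute the rhythm to no particular channel.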